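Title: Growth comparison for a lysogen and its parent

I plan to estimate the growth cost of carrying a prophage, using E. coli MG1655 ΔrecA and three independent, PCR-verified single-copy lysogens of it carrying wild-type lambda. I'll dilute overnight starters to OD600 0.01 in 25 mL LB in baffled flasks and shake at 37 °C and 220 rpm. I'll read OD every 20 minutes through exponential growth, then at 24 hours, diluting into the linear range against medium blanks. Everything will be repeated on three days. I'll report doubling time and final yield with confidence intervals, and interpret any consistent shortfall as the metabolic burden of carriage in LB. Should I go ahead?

Reading a growth shortfall as metabolic burden assumes that cells are growing more slowly, rather than some of them dying. With a lambda lysogen, my first worry is therefore spontaneous induction, since optical density cannot separate occasional lysis from slower division.

However, the usual route to induction requires activated RecA to stimulate cleavage of the CI repressor, and this host lacks recA. RecA-independent escape should be far too rare to move a growth curve. The prophage is also wild type, so 37 °C poses none of the difficulty it might with a temperature-sensitive repressor. Any rare free phage would meet immune cells in the lysogen flasks and could not ordinarily spread.

Next I wonder whether the deletion itself distorts the comparison. Cultures lacking RecA grow more slowly and contain many nonviable cells, but parent and lysogens share that background. The doubling times remain comparable population measurements for this host. Tandem prophages could inflate the cost, but copy number has been checked, and three independent lysogens make an incidental mutation an unlikely explanation for a consistent difference.

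Lambda does express a few genes during lysogeny, including cI, rexA, rexB, lom and bor. Their effects reasonably belong to the cost of carriage, and I see no particular reason to expect enough change in cell shape to mislead the optical readings. Starting at 0.01 gives roughly four or five doublings before growth in LB slows, and dilution keeps the final readings linear. The burden may be too small to resolve, in which case the confidence intervals will give a useful upper limit.

I would go ahead as planned. I am fairly confident that the risk of mistaking lysis for burden is small here, and that a consistent shortfall can be read as the cost of carriage in this strain in LB.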